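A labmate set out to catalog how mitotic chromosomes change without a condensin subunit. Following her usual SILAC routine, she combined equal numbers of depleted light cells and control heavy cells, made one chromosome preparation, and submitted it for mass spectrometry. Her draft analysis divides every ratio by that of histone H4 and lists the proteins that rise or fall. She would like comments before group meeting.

I would repeat the preparation before trusting this list. Condensin loss appears to weaken chromosomes, so the mutant's share can drop by about half during lysis and gradients. Her H4 division hides that imbalance without necessarily curing it. Co-purifying proteins may not have dropped at all, and doubling their ratios would create false gains. She should look at her raw histone ratios for a shared shortfall.

The essential change is to match the samples after purification.

1. Choose a depletion time that still permits about 80% mitotic cells, and grow extra mutant culture.
2. Purify heavy and light chromosomes separately but identically, pooling about three preparations per condition.
3. Assay DNA with PicoGreen, within its linear range and before adding SDS buffer.
4. Combine equal DNA masses, as much as the smaller pool allows.
5. Confirm that all core histones are near one, then calculate log2(R_protein/R_H4) from light/heavy ratios.

If histones remain unequal, she should recheck the assay and consider a real change. Since isolation errors are no longer shared, small effects must recur in independent pools.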